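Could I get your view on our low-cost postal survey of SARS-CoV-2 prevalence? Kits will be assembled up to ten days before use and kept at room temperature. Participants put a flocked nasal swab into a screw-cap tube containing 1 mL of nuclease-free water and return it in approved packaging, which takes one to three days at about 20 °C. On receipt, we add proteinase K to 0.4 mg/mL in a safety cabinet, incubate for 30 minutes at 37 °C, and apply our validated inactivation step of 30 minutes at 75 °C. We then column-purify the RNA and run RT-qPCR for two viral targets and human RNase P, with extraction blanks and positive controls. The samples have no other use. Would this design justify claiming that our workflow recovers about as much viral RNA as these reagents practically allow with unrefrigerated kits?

Once a tube reaches your laboratory, the workflow looks reasonable. Proteinase K digests proteins, including nucleases, and the column removes most PCR inhibitors. Heating may cost some RNA, but short PCR targets tolerate moderate fragmentation, and your inactivation is validated. Blanks and positive controls cover contamination and gross extraction failure.

Before that, though, the swab spends up to three days in plain water with nasal secretions. The water stops being nuclease-free when the swab enters it. Intact virions protect their RNA, but RNA released from damaged particles or infected cells bursting in the hypotonic liquid is exposed, and digestion on receipt cannot restore it. Your laboratory controls never make that journey. RNase P offers limited reassurance because the usual assay also detects human DNA, which can persist while RNA disappears. You could therefore lose weak positives and underestimate prevalence in runs that pass every check.

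Some loss is the price of posting samples, but your claim is that these reagents could do little better. Could the proteinase K simply be in the tube from the start? It is a robust enzyme that works at room temperature, so it could attack nucleases during transit. You need neither viable virus nor intact cells, and ten days of storage is short enough that useful activity may well remain. That makes it a practical alternative using the same materials. It is not certain to win, since dilute enzyme can digest itself and might expose viral RNA before the nucleases are gone. Your design contains no comparison that decides this.

I would withhold the claim and run one paired pilot before assembling the kits. Divide fresh positive nasal material between water tubes and proteinase K tubes, both stored for ten days, hold them at 20 °C for one to three days, and complete your usual processing, including inactivation. Compare the viral targets directly. Similar recovery would support your current timing, while consistently earlier amplification from the preloaded tubes would mean the enzyme belongs in the kit.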